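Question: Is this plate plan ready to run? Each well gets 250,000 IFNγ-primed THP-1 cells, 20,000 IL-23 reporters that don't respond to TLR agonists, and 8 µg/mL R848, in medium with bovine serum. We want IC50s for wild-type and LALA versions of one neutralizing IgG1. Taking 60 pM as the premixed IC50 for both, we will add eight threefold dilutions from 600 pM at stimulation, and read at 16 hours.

Best answer: Most people would ask whether R848 activates the reporters directly, but yours don't respond to it.

I would look instead at where the dose range comes from. It is borrowed from an assay in which the inhibitor binds its target before any receptor can compete. Once the target is produced for hours within reach of the responding cells, the inhibitor has to win that contest over and over, probably against local concentrations well above the bulk level. Being attached to the producer may offset this.

On your plate, only the wild type can attach, through CD64 on the THP-1 cells. LALA takes the full penalty, so your highest dose may land around its midpoint. You would have half a curve, no reliable IC50, and perhaps the false impression that LALA neutralizes only partially.

So change the range first. Expect wild type to remain around 60 pM, since anchoring seems only to cancel the added difficulty, and expect LALA to be about ten times higher. Allow for 300 to 1,200 pM, as these estimates rest on limited evidence. Start roughly 100-fold above the upper figure: twelve threefold dilutions from 100 nM will cover both antibodies. Run a premixed conditioned-medium series alongside, accept fits only when both plateaus are present, and report each antibody's shift from baseline as well as the ratio between them.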